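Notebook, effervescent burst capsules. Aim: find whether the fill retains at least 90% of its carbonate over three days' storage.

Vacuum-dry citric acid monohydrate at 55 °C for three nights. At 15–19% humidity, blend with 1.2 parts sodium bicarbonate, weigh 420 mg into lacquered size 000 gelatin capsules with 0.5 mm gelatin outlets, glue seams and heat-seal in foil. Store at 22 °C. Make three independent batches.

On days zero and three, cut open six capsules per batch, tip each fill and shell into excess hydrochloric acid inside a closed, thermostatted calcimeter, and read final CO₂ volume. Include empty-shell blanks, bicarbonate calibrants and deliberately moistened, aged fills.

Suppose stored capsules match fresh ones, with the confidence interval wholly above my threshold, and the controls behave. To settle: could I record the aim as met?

The loss I need to detect is bicarbonate reacting with citric acid during storage, so I want to check that such a loss would lower the reading. Taking the proportions by mass, each capsule holds roughly 230 mg of bicarbonate, which should yield roughly 65 mL of carbon dioxide. A tenth of that is around 6 to 7 mL, comfortably measurable in a thermostatted calcimeter.

Residual water in the acid or moisture from the gelatin could start the reaction, which then produces more water. That would be a real storage failure, however, and the assay should reveal it. Gas formed early escapes when the foil and capsule are cut open, and the sodium citrate left behind yields none in hydrochloric acid. Very little could remain dissolved in a nearly dry powder. The moistened, aged fills confirm that degradation registers as a loss.

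Could the measurement conceal a difference? Excess acid makes the final volume depend on the remaining carbonate, regardless of caking or the condition of the citric acid. Some carbon dioxide dissolves in the liquid, but the bicarbonate calibrants share that effect. Adding the shell recovers adhering powder, and the empty-shell blanks account for its own contribution. Any reaction during blending would precede the day-zero reading, which is the appropriate baseline for a question about storage. Uneven filling would widen the interval, and that already clears the threshold.

I also consider whether the capsules could keep their carbonate yet burst poorly, because an outlet has softened or a seam has weakened. They could, but the stated aim concerns carbonate retention, and final gas volume measures that directly. Burst performance is a separate question that does not undermine this result.

With the controls behaving and the interval wholly above 90%, I am confident that the risk of a false pass is small. I would go ahead as planned and record the aim as met for these foil-sealed capsules stored for three days at 22 °C.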